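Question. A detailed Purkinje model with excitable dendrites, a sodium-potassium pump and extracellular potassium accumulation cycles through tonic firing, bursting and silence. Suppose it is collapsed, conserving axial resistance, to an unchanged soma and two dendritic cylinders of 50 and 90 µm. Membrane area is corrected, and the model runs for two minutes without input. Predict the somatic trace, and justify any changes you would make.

Model answer. The reduction preserves some electrical totals but alters how far apart two spike generators sit. Where a firing pattern needs one generator to stay quiet while the other works, bringing them together can eliminate it.

Here the soma fires tonically only as long as potassium current restrains the dendrites. With just 140 µm of dendrite, somatic activity probably defeats that restraint immediately. The trace should therefore alternate between bursts and silence, wrongly suggesting that these channels cannot sustain tonic firing. This direction is particular to the cell, since shortened neocortical pyramidal models can lose bursting instead.

The repair is to restore distance, as adding dendritic load does not help. Collapse the tree into three successive cylinders, and join them to the soma through a long, thin coupler with the dendrites' active and passive properties. A length of 400 µm and a diameter of 3 µm are starting values from one hand-tuned model. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the original dendritic area divided by the reduced area. Start the potassium accumulation coefficient at its original value divided by C. Finally, tune the coupler at the model's own axial resistivity against all three phases, updating C. Lengthen it if bursting starts at once, and try both directions if bursting is lost.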